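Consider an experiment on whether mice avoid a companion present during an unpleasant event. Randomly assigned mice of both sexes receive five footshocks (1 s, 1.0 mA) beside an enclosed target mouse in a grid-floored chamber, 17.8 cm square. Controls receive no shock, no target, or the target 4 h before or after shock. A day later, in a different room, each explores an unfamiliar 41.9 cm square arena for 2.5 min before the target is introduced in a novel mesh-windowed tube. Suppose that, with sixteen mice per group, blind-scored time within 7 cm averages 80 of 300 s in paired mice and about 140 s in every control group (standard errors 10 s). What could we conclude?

Let's follow the missing 60 seconds, starting with what the shock could become attached to. It could leave general fearfulness, but our shock-only mice approach normally. It could combine with any social encounter that day, but both four-hour groups also score 140 s. So we need the target and shock to occur together.

Next we carry that memory into the test. The room, grid and original enclosure stay behind. Could fear of the chamber spread to another square box? To explain our result, it would have to remove about 60 s in paired mice and essentially none in equally shocked controls, which is unlikely. The main cue we bring along is the target itself, although the memory could concern either that individual or features shared by other mice.

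Finally, we turn behaviour into time within 7 cm. The lost time could go into retreating, watching or freezing at a distance. We can separate these on video, using the first 2.5 min as a movement baseline. Even freezing triggered by the target would be a learned response to it, so this would refine our description without undoing the association.

We can conclude that experiencing shock beside a companion produces learned avoidance, measured as reduced proximity a day later in a new setting. The reduction is about 43%, or 60 s with a standard error of 14 s and a rough 95% interval of 30 to 90 s. To claim that avoidance is specific to that individual, we would also need to test an unfamiliar target.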